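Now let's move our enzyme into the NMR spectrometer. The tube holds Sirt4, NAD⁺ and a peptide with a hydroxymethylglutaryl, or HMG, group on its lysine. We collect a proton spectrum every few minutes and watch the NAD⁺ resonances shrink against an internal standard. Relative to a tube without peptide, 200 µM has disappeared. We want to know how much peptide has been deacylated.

First quantify the peptide product over that same interval, using HPLC with standards. Divide it by blank-corrected NAD⁺ loss, and multiply later readings by that fraction. Why bother? HMG peptide is a good substrate, but it also makes Sirt4 split NAD⁺ without finishing the job, and your peptide-free tube can't show that. Acetyl peptide runs about one to one. Here, expect nearer 40%, or 80 µM, so answering 200 puts you about 2.5-fold too high. That percentage rests on little evidence, which is why you measure your own.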